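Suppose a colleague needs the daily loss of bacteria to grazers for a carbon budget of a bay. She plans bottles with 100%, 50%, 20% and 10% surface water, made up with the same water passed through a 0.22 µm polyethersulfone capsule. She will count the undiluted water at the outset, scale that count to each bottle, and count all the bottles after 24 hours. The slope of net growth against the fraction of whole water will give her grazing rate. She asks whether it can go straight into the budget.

Scaling one count by the dilution factor is the usual approach, but it treats the diluent as empty. About a tenth of coastal heterotrophic prokaryotes pass this kind of membrane, with small-celled groups overrepresented among them. Her diluted bottles will start fuller than she thinks.

With 12% passage, the arithmetic adds about 0.1, 0.4 and 0.7 per day of false growth to the 50%, 20% and 10% bottles, and none to the undiluted one. That steepens the slope, inflating both grazing and the carbon assigned to grazers.

Because passage depends on membrane material, she should count whole water, fresh filtrate and a cell-free blank at the same settings, sensitive enough for small, dim cells. Dividing blank-corrected filtrate by blank-corrected whole water gives f, for which 0.12 will serve if she cannot count. A bottle with whole-water fraction D should then start at N₀ = N × [D + (1 − D) × f], where N is the whole-water abundance.

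She should also incubate filtrate alone, count every bottle at time zero, and fit her slope to ln(Nₜ/N₀)/t using those measured starts.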